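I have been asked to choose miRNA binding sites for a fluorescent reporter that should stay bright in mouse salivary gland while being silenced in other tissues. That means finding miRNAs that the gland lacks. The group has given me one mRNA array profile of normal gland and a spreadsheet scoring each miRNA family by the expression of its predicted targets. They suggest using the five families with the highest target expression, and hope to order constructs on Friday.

This design depends on a claim of absence, so can the spreadsheet supply one? It compares different genes within one profile. Low targets would suggest an abundant miRNA, but families with high targets are not detectably scarcer than those with ordinary targets. Once a miRNA is too rare to repress, further scarcity probably does little. Those five sets may simply be rich in long, GC-poor 3′UTRs. That explanation is unproven, though I can check length and GC content myself.

I can still use the array to exclude risky choices. For families with over 50 expressed conserved targets, I'll run one-sided Wilcoxon and Welch tests for lowered log expression against all expressed predicted targets, and drop those with p < 0.1 in both.

The raised and unshifted families then go into one pool on equal terms. From it I'll pick miRNAs known to be abundant where we want silencing. Some abundant miRNAs leave no signature, so I need RT-PCR on gland RNA, covering each candidate's family members, before we order anything.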